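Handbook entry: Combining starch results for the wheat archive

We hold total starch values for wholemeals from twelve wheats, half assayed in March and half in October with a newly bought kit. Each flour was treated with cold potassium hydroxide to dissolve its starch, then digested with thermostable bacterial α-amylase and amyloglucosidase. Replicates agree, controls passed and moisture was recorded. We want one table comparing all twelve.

Most people would simply pool the results, and here that is right.

1. Check which digestion was used. In the 16-hour resistant starch assay, changing the pancreatic α-amylase lot can double a wheat wholemeal's reading while controls barely move. These total starch assays digested dissolved starch without pancreatic enzyme, so that concern does not apply.
2. Divide each result by (1 − moisture fraction), because water dilutes the starch.
3. Tabulate all twelve means with their uncertainties, allowing for ordinary variation between runs, since the assay dates differ.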